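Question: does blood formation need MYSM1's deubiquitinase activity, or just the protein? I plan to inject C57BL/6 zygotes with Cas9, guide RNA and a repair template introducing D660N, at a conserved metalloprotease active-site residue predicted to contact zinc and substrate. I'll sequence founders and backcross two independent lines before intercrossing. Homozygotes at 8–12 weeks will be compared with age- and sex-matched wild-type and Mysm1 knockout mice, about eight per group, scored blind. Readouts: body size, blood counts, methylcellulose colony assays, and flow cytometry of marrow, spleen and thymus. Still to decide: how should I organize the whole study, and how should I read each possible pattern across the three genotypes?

Let's follow a mutant stem cell. From the embryo onward, it makes MYSM1 that should still reach chromatin and bind partners, but can barely cleave ubiquitin. Because the change is inherited, nothing washes out during harvest, staining or colony culture. Stressed progenitors may die while waiting, so we process the genotypes together and promptly.

Could the protein lose its fold along with its zinc contact? Aspartate to asparagine is conservative, so wholesale loss is unlikely, but it would mimic a knockout, and a marrow Western with nuclear fractionation checks it. Could it still cut? Altering this conserved site should cripple catalysis, and we can confirm that with purified protein on a ubiquitin substrate.

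So the design holds. We first establish both backcrossed lines and validate the protein, then intercross, recording genotype ratios and survival and using wild-type littermates. At 8–12 weeks we measure size, blood counts, colonies, and absolute numbers of stem cells, progenitors, B cells and T cells. Knockouts should be small, anemic and lymphopenic.

If D660N matches the knockout with protein intact, catalysis is required, which is the outcome we would bet on. If it matches wild type with activity absent, the protein alone suffices at steady state. An intermediate result suggests both roles, provided protein is normal and residual activity negligible, while lineage-specific defects show where catalysis matters. A phenotype worse than the knockout suggests that inactive protein obstructs its partners, so we examine heterozygotes. Competitive transplants then tell us whether the defect is intrinsic to blood cells.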